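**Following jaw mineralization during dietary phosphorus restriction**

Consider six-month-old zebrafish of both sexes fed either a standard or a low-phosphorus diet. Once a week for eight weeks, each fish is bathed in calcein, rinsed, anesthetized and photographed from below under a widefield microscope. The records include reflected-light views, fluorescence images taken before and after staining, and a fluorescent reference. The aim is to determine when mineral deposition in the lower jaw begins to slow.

An outline of the whole jaw includes breeding tubercles, epidermal spikes whose dead, keratinized caps take up calcein. Shedding removes their signal within a day, and staining returns after 7–14 days. Skin turnover can thus resemble a dietary effect, which neither background nor prestaining subtraction corrects.

With widefield images, exclude tubercles by position:

1. Map the disc and row on each side in reflected light and fluorescence, in both sexes.
2. Align each fish's images and exclude every area that held tubercles in any week, stained or unstained.
3. Extend the exclusion to where their glow fades, and place bone and background regions outside it.
4. Calculate F = (mean bone − mean background) / mean reference. Uptake is poststaining F minus prestaining F.

Where confocal imaging is available, mask the epidermis by depth before projecting.

Record spawning, which often precedes shedding, and distrust bone values that follow tubercle brightness. These corrections are inferred from anatomy, and the tubercles' share of the signal is unmeasured, so validate the result by micro-CT or histology.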